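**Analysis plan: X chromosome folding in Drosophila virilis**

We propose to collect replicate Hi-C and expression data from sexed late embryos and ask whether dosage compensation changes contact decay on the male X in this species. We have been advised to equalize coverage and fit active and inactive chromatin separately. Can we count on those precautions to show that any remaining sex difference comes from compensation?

No. Equal coverage excludes a depth artefact. Separate fits keep a different mix of chromatin states from passing as a chromosome-wide change, since active chromatin decays more slowly even when paired. Neither precaution separates compensation from the absence of a pairing partner, and the male X has both.

In late D. melanogaster embryos, the male X slope is about 0.1 less negative than that of paired chromosomes, with lost pairing a likely contributor. The shift is not established in D. virilis, so the following comparison will serve as our check.

1. We will list pairing status and coverage as separate variables for each chromosome and sex.
2. We will downsample raw reads so that the regions being compared have equal coverage.
3. We will bin contacts at 25 kb and balance one chromosome at a time, leaving out the first two diagonals.
4. We will classify bins as active or inactive using the expression data. Within each class, we will calculate the median signal P at every separation s.
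5. We will fit log P = a + b log s from 50 to 375 kb in each replicate.
6. For each class, we will compare b on the male X with b on the male autosomes and on the same X regions in females. Variation among replicates will determine what counts as a difference.

If neither class differs, we will proceed with the ordinary analysis. If the difference is confined to active chromatin, we will investigate activity first. If it appears in both classes, we will report a male X shift with pairing still a candidate, and make our next experiment one that disrupts compensation while leaving pairing unchanged.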